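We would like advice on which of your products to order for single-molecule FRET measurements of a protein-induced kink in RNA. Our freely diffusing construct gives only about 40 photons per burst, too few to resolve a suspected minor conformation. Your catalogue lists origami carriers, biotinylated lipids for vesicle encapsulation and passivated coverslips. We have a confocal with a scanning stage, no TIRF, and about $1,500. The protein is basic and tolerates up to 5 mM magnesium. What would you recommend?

We recommend the biotinylated lipids and passivated coverslips, provided you choose a biotin-functionalised surface. Tethered vesicles let your confocal collect thousands of photons per molecule and need no magnesium. Skip the origami, which tends to bind basic proteins and is usually handled above your magnesium limit.

1. Hydrate a neutral lipid such as egg PC, containing 1% biotinylated lipid, with your RNA and protein. Avoid strongly anionic mixtures, which would attract the protein.

2. Extrude through 100 nm pores. About 300 nM RNA gives one molecule per ten vesicles, while about 3 µM protein averages one per vesicle, so use 5 to 10 µM if solubility allows.

3. Tether through 0.2 mg/mL NeutrAvidin and rinse, aiming for well-separated spots.

4. Scan, park on each spot and record at roughly 0.5 to 1 µW until bleaching. Include Trolox during encapsulation and use an RNase-free oxygen scavenger. Collect a few hundred traces, starting with 5 to 10 ms bins.

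Order the smallest packs first, reserving money for NeutrAvidin and bulk lipid, and borrow an extruder if possible, since buying one could take much of your budget.

If you can readily biotinylate the RNA, direct tethering needs only the coverslips and NeutrAvidin and makes titrations easier. Vesicles are the better choice for weak binding or for keeping your present construct.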